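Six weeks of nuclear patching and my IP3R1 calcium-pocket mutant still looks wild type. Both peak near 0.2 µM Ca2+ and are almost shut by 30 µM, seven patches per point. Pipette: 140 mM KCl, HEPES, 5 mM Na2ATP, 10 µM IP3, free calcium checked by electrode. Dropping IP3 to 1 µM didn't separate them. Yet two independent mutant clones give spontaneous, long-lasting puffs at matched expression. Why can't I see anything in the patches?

My best bet is that your ATP is hiding the difference. Free ATP tunes IP3R1's calcium dependence, and 5 mM Na2ATP without magnesium is saturating, far above the free level in cells. That can make a mutant with weakened calcium inhibition shut like wild type, and lowering IP3 is no substitute for lowering ATP. Your long-lasting puffs fit such a defect, and with two matched clones agreeing, I'd trust the phenotype.

Not every pocket need behave this way, so test both channels at 100 µM ATP, near its EC50, with 1 µM IP3 and no magnesium. Expect similar peak activity at higher calcium. Start with 0.05, 0.2, 1, 10, 30, 100 and 300 µM calcium, then concentrate replicates on the wild-type falling limb, probably above 10 µM. Use a suitable chelator and recheck free calcium, because ATP was contributing to the buffering. Extra mutant activity on the rising limb would suggest easier activation, while extra activity only on the falling limb would suggest weaker inhibition. Confirm any difference at 10 µM IP3, and keep your 5 mM curves as the comparison for ATP dependence.

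Include a few patches without IP3 to test for constitutive opening. If the curves still overlap at low ATP, try 100 nM IP3, then 30 nM, since your spontaneous puffs arise at resting IP3.

The next possibility is that the defect is kinetic. Puffs normally end within tens to hundreds of milliseconds, so a channel that inhibits slowly could prolong them yet have a normal steady-state curve. Before patching again, compare burst lengths and long closures in your existing single-channel records. The direct test is a rapid calcium step from 0.2 to 30 µM (higher at low ATP) on cytoplasmic-side-out patches, although these are harder to obtain.

Finally, the phenotype may need calcium flowing through the pore and acting on the same channel or its neighbors, which your potassium recordings largely remove. Try excised luminal-side-out patches with about 300 µM bath calcium, weak pipette buffering and a voltage favoring calcium flow into the pipette.

If the patches still match, move to TIRF with EGTA loading and weak IP3 uncaging. Comparing puffs of similar amplitude for their stepwise decay will show whether mutant channels close late or keep reopening, and your existing curves become useful evidence that gating at high ligand concentrations is preserved.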